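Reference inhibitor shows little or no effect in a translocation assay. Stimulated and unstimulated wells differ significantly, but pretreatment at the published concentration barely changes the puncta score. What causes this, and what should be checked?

Most often, the published concentration doesn't inhibit the target under your conditions, or the puncta score misses the inhibition. A significant response to stimulation doesn't show that the score can detect a partial reduction.

Look at the images first, since that costs nothing. Compare stimulated wells with and without inhibitor at identical display settings. A count borrowed from another cell line can fail if your cells form just one or two large puncta, which may shrink and fade without disappearing. If the puncta are few and large, or weaker but just as numerous, measure total punctum area and punctum-to-cytoplasm intensity per cell. You can also use the fraction of cellular fluorescence in puncta, or enrichment at the destination. Check for saturated pixels, merged objects and thresholds that adjust to each image, all of which can hide a real change.

If the images really look alike, suspect drug exposure. Potency shifts with cell type, serum binding and efflux, and stocks can degrade or precipitate. Make a fresh stock and run about eight threefold dilutions, starting at ten times the published concentration if solubility and viability allow. Pretreat for 30 to 60 minutes unless the mechanism needs longer, and match DMSO throughout. Keep the inhibitor present during stimulation, because adding the stimulus in fresh medium can wash it out.

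Next, the stimulus may be too strong or too long, allowing residual activity to drive full translocation. Use a dose giving about 80% of the maximal response, and read before the time course plateaus. Heavy reporter overexpression can also mask inhibition, so analyze dim cells separately.

The most informative single experiment is to measure a direct marker of target activity, such as substrate phosphorylation, in parallel wells. If it is unchanged, work on the compound and dosing. If it is suppressed while properly measured translocation persists under milder stimulation, the target may be dispensable in your cells or act after the translocation step. Confirm that with an unrelated inhibitor or a knockdown, then choose a reference that acts upstream. Meanwhile, unstimulated wells can define the assay's baseline.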